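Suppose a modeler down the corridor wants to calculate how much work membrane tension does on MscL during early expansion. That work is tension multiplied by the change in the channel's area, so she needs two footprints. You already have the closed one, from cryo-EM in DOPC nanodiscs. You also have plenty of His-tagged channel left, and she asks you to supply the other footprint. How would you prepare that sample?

Most of us would pick short-chain DMPC and assemble near its melting point, expecting a thin membrane to flatten the channel. Inside a nanodisc, however, MscL tends to stay closed in that lipid, and her calculated work would come out near zero.

Reach instead for DSPC, which is long, saturated and melts near 55 °C. Solubilize it with 20 mM cholate plus 0.05% DDM. Give one part channel, one part untagged MSP1D1 and eighty parts lipid 40 minutes at room temperature, strip the detergent with beads overnight at 4 °C, and capture on nickel. Sparse lipids stretched across the scaffold may pull the channel outward, although that explanation remains unproven.

So check before you image. Measure distances between spin labels by DEER, and normalize both your distribution and a simulated closed one. Multiply them bin by bin, take square roots and add. Also find the area between their cumulative curves. Relative to DOPC, the first number should consistently fall and the second rise.

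Finally, classify without symmetry, measure the flattened class, and tell her it represents partial expansion.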